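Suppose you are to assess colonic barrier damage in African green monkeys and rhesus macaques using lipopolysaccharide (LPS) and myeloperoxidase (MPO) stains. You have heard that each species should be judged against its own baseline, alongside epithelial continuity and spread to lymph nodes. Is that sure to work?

1. Does it address a real problem?

Yes. In one green monkey population, uninfected colon stains as strongly as that of some chronically SIV-infected rhesus, despite largely intact epithelium and nearly clean axillary nodes.

2. Is it a workable way to assess damage?

Yes, for structure and spread. It does not measure permeability, so steady leakage at baseline could go unnoticed.

3. Must all three findings agree?

No. Node LPS, for example, is high in only some infected rhesus. Base your verdict on baseline change, breaks and spread weighed together.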